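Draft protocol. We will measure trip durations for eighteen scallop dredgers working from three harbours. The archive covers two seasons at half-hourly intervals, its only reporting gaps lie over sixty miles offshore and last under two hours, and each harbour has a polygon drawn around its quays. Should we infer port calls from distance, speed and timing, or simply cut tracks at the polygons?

Comments. Cutting at polygons makes one kind of evidence compulsory, and such rules lose every real event that lacks it. Where units fall silent near harbour, calls vanish and successive trips fuse, even if reporting in port is mandatory.

That requires silence around a call. Your gaps are too distant and brief to conceal one, since no dredger could reach a quay and return in that time. Inference has nothing to recover, so use the polygons.

1. Remove positions implying impossible speeds.
2. Cut each track where it leaves and re-enters a polygon.
3. Drop fragments of about four records or fewer.
4. Report durations, allowing about an hour of sampling error.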